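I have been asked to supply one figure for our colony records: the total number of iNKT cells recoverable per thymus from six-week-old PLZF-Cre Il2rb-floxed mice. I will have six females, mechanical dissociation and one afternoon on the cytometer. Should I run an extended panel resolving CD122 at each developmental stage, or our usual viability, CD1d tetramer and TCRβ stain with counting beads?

This line carries a deletion that is easily assumed to be universal, and cells that slip past such an intervention can make its target seem unimportant. That may well happen here. PLZF-Cre removes Il2rb late and partially, leaving some protein, which is probably why iNKT numbers stay normal when germline knockouts lose most of theirs.

To mislead me, though, the count would have to support a claim about CD122. The record asks only how many cells these mice yield. An iNKT cell belongs in that total whether it has kept its receptor or not, so the extended panel cannot change my answer. I will use the usual stain and beads.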